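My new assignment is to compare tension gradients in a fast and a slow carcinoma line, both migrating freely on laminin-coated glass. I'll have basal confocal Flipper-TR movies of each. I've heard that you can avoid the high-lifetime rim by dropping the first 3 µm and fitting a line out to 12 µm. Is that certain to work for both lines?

No, that window is a reasonable starting choice that hasn't been put to the test. The reason for trying it is solid: the rim occupies 1–2 µm and persists without protrusion, while the gradient behind a migrating front exceeds 10 µm. Edge minus interior could make both lines appear to have gradients regardless.

So I need protruding and retracting profiles for each line, photon-weighted, with edges classified at 0.2 µm/min from frames 10 minutes apart. If I find no rim, I have no reason to drop pixels.

Where both edge types have a rim and the retracting profile soon levels off, I'll try the fit on the protruding profile, moving its ends to cover the straight portion.

The slow line needs particular attention, since slower cells need not flatten at the rear. Front minus rear could then understate its gradient. If both profiles keep sloping, I'll try a reference arrested for 30 minutes in 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide.

I'll draw all four profiles first and choose the fitting range from them.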